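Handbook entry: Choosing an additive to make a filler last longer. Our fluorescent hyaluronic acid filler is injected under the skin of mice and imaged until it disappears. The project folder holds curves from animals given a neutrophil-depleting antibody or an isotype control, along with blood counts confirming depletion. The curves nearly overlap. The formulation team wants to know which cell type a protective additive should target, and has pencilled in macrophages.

Keep neutrophils on the target list. A few continually recruited survivors may supply enough oxidant to degrade the filler on schedule.

1. Normalize fluorescence to an early baseline. Record half-life and any plateau, which reveals delayed onset.
2. Count explant neutrophils early and near the control half-life, including intracellular Ly6G staining. Divide depleted by control counts, because blood can overstate local depletion. Treat any remainder as potentially sufficient.
3. Above all, compare gp91phox-deficient mice with controls matched for sex and background. This disables the oxidative burst in every arriving phagocyte, and can stall degradation where depletion did little.
4. Irradiate hosts, transplant stem cells, and sample implants during the plateau and as loss begins. This shows whether breakdown resumes when neutrophils return.
5. Include hydrolytically degrading oxidized alginate. Equal loss in irradiated and healthy hosts argues against nonspecific slowing.
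6. Choose the additive last. If impairment blocks loss and breakdown resumes with neutrophil return, prioritize protection against neutrophil oxidants.

The evidence for this approach is narrow, and macrophages may still contribute. Establishing specificity requires neutrophil-restricted deletion or rescue with normal neutrophils.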